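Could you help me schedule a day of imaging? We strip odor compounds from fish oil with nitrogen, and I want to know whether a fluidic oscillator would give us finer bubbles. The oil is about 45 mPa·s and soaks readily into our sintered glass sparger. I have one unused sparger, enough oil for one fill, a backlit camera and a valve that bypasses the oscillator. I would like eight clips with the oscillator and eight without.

Ordinarily you would alternate the clips to cancel drift, but that could spoil your controls. Oscillation probably draws oil into the pores, and later steady bubbles can be roughly a quarter to nearly half smaller. This may last half an hour or until the sparger is dried, making the oscillator look less useful than it is.

1. Set up on the bypass with the sparger dry. Isolate the vessel whenever you tune the oscillator.
2. Once size settles, take all eight steady clips before any pulse reaches the sparger. This matters most. Spread them over as long as the oscillated clips will take, to reveal drift.
3. Switch over, match mean flow at the vessel outlet, let size settle and take the other eight.
4. Calculate 1 − O/S from the oscillated (O) and steady (S) number-mean diameters. Check that S − O clearly exceeds the projected drift.

Report these as repeated measurements of one run. The evidence is limited and comes from other liquids, so check your oil by finishing with an hour of steady clips, kept separate from S.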